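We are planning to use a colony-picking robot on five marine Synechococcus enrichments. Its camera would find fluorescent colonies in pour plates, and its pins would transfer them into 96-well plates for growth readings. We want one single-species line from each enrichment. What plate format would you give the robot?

Try growing the colonies on 0.2 µm filters over soft agar seeded with live helpers such as Henriciella. Apply 10 µL spots at 125 cyanobacteria/mL, dry them completely and allow four to six weeks.

Hand-picked pour-plate colonies often carry heterotrophs, and you should expect the same with pins guided by pigment fluorescence. Filters give clean, probably clonal colonies for some strains, so test all five, checking that the pins don't puncture the membrane. Screen many picks by marine broth and flow cytometry, and send contaminated ones through another round.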